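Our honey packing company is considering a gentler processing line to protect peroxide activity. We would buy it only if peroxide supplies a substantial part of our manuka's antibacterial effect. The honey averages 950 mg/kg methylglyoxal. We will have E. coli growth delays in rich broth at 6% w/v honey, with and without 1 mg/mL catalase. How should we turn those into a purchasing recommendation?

Your high methylglyoxal (MGO) content could make peroxide look more valuable than it is. Catalase at 1 mg/mL usually shortens reagent MGO's delay in broth, though this remains unconfirmed within honey.

Test 57 mg/L MGO in replicate, with and without catalase. Hours recovered in honey give peroxide's upper estimate. If MGO recovery exceeds scatter, deduct it for a lower estimate, stopping at zero. Show management that recovery and the range, explaining that it is an unvalidated first correction. If only the upper end justifies the line, defer the purchase.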